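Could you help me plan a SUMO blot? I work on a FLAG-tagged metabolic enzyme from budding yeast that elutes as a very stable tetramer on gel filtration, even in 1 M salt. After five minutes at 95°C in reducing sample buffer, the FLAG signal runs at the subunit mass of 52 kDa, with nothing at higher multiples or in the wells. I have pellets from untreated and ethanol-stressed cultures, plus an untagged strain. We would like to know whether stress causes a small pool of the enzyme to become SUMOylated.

The standard approach is to immunoprecipitate, heat briefly in sample buffer and probe for SUMO. Its weakness appears when an oligomer survives SDS, because the assembly can hide SUMO on the membrane even while the tag is detected. Such samples need prolonged incubation in reducing 2× SDS loading buffer to release monomers. Your enzyme already runs at 52 kDa after five minutes, so no tetramer remains to hide anything. Stability in salt has no bearing on this, and you can use the standard procedure.

1. Lyse untreated, stressed and untagged cells in the cold with protease inhibitors and fresh 20 mM NEM. This deserves the most care, since SUMO proteases quickly strip conjugates after lysis.
2. Save some input, then immunoprecipitate equal amounts of total protein with anti-FLAG beads. Keep NEM in the washes.
3. Elute in reducing sample buffer for your normal five minutes at 95°C. Longer heating would only risk damage.
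4. Run duplicate gels that include a known SUMOylated protein. Probe one blot for FLAG and the other for yeast SUMO, Smt3.
5. Look near 67–72 kDa for a singly modified subunit, and roughly 15–20 kDa higher for each additional SUMO. Take a long FLAG exposure, since a minor conjugate is easily missed. A candidate should react with both antibodies and be absent from the untagged strain.
6. Confirm it by washing a parallel set of beads free of NEM and adding the SUMO protease Ulp1 before elution. The shifted band should disappear.
7. Compare stressed and untreated samples relative to recovered enzyme, and repeat with independent cultures.

If recovery is good and the positive control works but no shifted band appears, report that SUMOylation was not detected under these conditions.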